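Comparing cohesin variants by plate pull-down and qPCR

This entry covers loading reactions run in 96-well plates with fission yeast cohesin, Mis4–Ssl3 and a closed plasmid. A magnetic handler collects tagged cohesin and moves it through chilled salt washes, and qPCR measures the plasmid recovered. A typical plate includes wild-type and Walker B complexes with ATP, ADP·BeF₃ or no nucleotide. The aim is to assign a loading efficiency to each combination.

Program a heated salt incubation into every run. When hydrolysis is blocked, DNA can remain enclosed between the loader and Smc3 without entering the main ring. Chilled washes preserve this intermediate, and qPCR counts its DNA as though it were loaded.

1. Sample the input, quench in cold 750 mM NaCl buffer and collect cohesin at 4°C. Use buffers without nucleotide or analog hereafter, so that the intermediate cannot form again.
2. Run one cold 750 mM NaCl wash and three at 500 mM to remove electrostatically bound DNA.
3. Distribute each sample equally between two plates in 500–750 mM NaCl. Keep one on ice and incubate the other for 60 minutes at 32°C. This is the decisive step, because the intermediate loses its DNA while hydrolysis-loaded rings largely retain theirs. Do not cut it to a few minutes for throughput.
4. Keep the supernatants for troubleshooting. Give the beads another cold high-salt wash, rinse at about 100 mM NaCl to limit salt carryover, and elute.
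5. Double each copy number to correct for the split, then divide by total input. The heated plate gives completed loading, judged against nucleotide-free wells. The chilled plate gives total salt-resistant entrapment. Their difference only approximates the intermediate, since some loaded rings may also be lost.
6. Blot the beads for cohesin and examine supernatant DNA on a gel, because protein loss or nuclease activity would also lower recovery.
7. Linearize DNA on duplicate heated beads to verify topological retention. Cutting unheated samples cannot separate the states, as both release linear DNA.
8. Run a time course for new preparations and variants, choosing a time when the blocked signal has plateaued and wild-type ATP signal remains. The stated hour is a working condition with limited evidence behind it, and mutants may differ.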